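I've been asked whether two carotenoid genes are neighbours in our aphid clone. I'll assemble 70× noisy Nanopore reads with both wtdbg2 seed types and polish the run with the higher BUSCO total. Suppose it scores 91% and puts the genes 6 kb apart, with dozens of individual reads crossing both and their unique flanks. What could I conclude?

I'd be relying on one of two reconstructions, picked by a total, and the rejected one may have strengths that the total hides. Ordinary and homopolymer-compressed k-mers can yield different genes and breaks, probably from different overlaps. For a full reference, that's a reason to compare BUSCO identifiers and consider a merge, which can better both.

To mislead me here, though, my claim would have to rest on something missing or broken. It rests on a stretch that is present and covered end to end by single molecules. The other run might well add genes elsewhere, but it couldn't separate these two. I'd use the chosen draft and report that they lie about 6 kb apart.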